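Would you scald a specimen whose fluorescence you hoped to photograph? Nematode researchers can. A moment in near-boiling water removes most of the gut's natural glow, nobody knows how, and membrane-anchored reporters generally keep shining. Soluble reporters do poorly, so you check against live worms.

Or would you fix a fly brain before reading its lactate sensor? After brief cold fixation, differences between genotypes are still there, possibly because the sensor's shape is held. You confirm this with brains soaked in lactate. Both signals outlive the specimen, and a control tells you so.

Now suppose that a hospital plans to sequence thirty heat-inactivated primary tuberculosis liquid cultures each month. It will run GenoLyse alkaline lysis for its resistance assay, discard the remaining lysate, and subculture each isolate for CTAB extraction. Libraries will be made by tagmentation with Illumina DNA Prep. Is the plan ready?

Look at what goes in the bin. Material gets discarded as spoiled when nobody has asked whether the part to be measured is still usable. The alkali is our heat or fixative, and paired strands are our fluorescence. Assume that they're gone, and the hospital may wait weeks for DNA it already had.

So pilot that lysate first. With purification, GenoLyse can rival CTAB in mapping and depth, although we can't say why. When making the lysate, extend the kit's 95°C step to ten minutes and neutralise as usual, then spin, precipitate with sodium acetate and ethanol, and clean with an equal volume of AMPure XP beads. Your control must use the exact reagent, because Xpert buffer produces high yields and still fails. Screen for a roughly 600 bp mycobacterial PCR product, which Xpert extracts don't give, then sequence individual cultures, including low-yield ones, before dropping the subculture.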